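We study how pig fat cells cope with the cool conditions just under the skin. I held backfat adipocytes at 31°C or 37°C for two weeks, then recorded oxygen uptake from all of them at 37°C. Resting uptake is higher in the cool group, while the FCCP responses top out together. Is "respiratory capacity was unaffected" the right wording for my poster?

That wording goes beyond your data. In mouse adipocytes adapted to 31°C, measuring at 37°C can erase a lead in maximal respiration that is visible at 31°C, although basal respiration stays about 2.5 times that of controls either way. Whether pig cells do this needs testing. Run both of your groups at both temperatures, subtract the rotenone/antimycin background, and compare maxima within each temperature. A lead seen only at 31°C points to masking. Until then, write: "Basal respiration increased. Maxima were similar at 37°C, which may conceal a gain, so capacity and reserve remain unresolved."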